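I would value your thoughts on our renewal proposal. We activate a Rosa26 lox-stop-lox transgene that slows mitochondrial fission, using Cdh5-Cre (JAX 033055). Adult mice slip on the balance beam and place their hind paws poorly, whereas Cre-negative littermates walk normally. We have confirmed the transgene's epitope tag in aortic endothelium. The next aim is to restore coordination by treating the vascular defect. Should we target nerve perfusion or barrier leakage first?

Hold off on both until you know which cells cause the clumsiness. Your driver also recombines in almost every dorsal root and nodose ganglion neuron, so the transgene may be acting directly in the neurons that sense limb position. A short spell of embryonic Cdh5 promoter activity probably switches it on for good. Cre-negative controls cannot separate these explanations.

1. Make the first aim a cross of the same allele to Tie2-Cre (JAX 008863), which targets endothelium and blood lineages but spares dorsal root ganglion neurons.
2. Meanwhile, stain lumbar ganglia from several untreated adults for the tag, NeuN and CD31, and calculate the percentage of neurons tagged. Do not substitute stellate ganglia, whose sympathetic neurons are spared. The pattern has been characterized with only one allele, so yours may differ.
3. Confirm comparable endothelial transgene activity with both drivers, including in nerve vessels, and repeat the beam test.

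If both crosses stumble, vascular rescue becomes a reasonable aim. If only the Cdh5-Cre mice do, sensory neurons are implicated, although endothelium may still contribute.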